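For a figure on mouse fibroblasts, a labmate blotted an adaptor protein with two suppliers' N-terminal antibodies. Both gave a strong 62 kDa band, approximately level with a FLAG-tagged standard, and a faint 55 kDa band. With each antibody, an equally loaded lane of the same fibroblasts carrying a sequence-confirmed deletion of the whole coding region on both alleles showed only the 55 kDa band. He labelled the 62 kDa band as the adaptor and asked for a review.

His label is justified, and he can finish the figure as planned.

A strong shared band can be misassigned when its only credentials are supplier agreement and alignment with a tagged standard. Antibodies to overlapping regions may have a common off-target, while the tag may hold the standard back more than its mass suggests. In those circumstances the true protein can be a weaker band further down, and each candidate needs its own test.

Here both candidates have already had that test. Cells lacking the entire coding region lose the 62 kDa band and retain the 55 kDa band. The comparison uses the same antibodies and cell type as the figure, with equal loading. Unlike a gene-trap insertion, a confirmed complete deletion cannot leak full-length transcript. The assignment therefore holds regardless of what the tag does.

Only the ordinary preparation remains.

1. Select an unsaturated exposure with the parental and deletion lanes on the same membrane, so readers can see the loss directly.
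2. Show the loading control or total-protein stain beneath it.
3. Crop widely enough to retain both bands and the nearby size markers, and archive the full image.
4. Point to the upper band as the adaptor, giving 62 kDa as its apparent size.
5. Put an asterisk by the lower band and describe it as nonspecific, since it persists without the gene.
6. List the antibody catalogue numbers, lots and dilutions, and state how the deletion was confirmed.
7. If amounts are needed, measure the upper band alone, subtract local background and normalise to loading.

There is no need to buy an antibody to the other terminus, build an untagged construct or bring in a second species. Those would address a question his knockout has answered. He should revisit the assignment if he changes antibody or moves to another tissue, where different cross-reacting proteins may be present.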